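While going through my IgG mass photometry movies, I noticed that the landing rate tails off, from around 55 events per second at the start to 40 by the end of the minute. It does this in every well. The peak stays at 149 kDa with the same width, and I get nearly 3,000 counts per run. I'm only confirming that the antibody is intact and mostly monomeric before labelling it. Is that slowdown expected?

Yes, that slowdown is expected, and your measurements sound fine. Antibody molecules stick to the glass and the well walls throughout the run, so the solution near the surface gradually becomes depleted and fewer land each second. A smooth fall from 55 to 40 events per second over a minute, repeated in every well, is ordinary behaviour.

The mass comes from the contrast of each landing, so it doesn't depend on how often molecules arrive. A steady peak at 149 kDa with an unchanged width is what you want from intact IgG, and nearly 3,000 counts is plenty for this check. There's no need to correct for the decline or repeat anything.

To put a number on the monomer content, compare the counts in the main peak with those near 300 kDa for dimer and 450 kDa for trimer, and glance below it for distinct fragment peaks around 50 to 100 kDa. If the main peak dominates, go ahead and label. Just quote the result as a percentage of particles at the measurement concentration, since SEC weights by mass and may give a somewhat different figure.

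Keep a little unlabelled antibody to run beside the conjugate, using the same concentration and the same delay between mixing and recording. That makes any new aggregation easy to spot. A few small dyes will add only a few kDa, so use absorbance to measure the degree of labelling.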